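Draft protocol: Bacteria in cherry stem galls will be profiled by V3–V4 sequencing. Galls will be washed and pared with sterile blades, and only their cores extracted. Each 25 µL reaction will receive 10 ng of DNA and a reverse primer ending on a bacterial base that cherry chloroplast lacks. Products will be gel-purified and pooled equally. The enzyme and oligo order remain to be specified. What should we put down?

Comments: Surface bacteria are the familiar objection, but extracting only pared cores answers it.

The open choices matter because the host is excluded by a purposeful misfit, and a system that corrects its own work may erase that misfit. A proofreading polymerase could remove your primer's final base, restoring chloroplast amplification and crowding out bacteria. This doesn't happen in every lab's hands, and needs checking in cherry. Write in these steps:

1. Order the reverse primer with a phosphorothioate bond between its last two bases, to preserve the mismatch with Q5, KAPA HiFi or Phusion. Otherwise, specify non-proofreading Taq.
2. Sequence a few cores with both standard and modified primers, recording chloroplast, mitochondrial and bacterial counts.
3. If chloroplast persists, revisit the mismatch, protection and enzyme.
4. Once it is nearly gone, set the pool size from the lowest bacterial fraction observed.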